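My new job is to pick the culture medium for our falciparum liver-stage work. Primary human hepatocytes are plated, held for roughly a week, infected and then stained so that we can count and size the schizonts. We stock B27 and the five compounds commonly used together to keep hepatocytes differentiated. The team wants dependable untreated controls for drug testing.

My instinct is to add all five, but well-differentiated cells need not be good hosts. The full cocktail will probably give fewer, smaller schizonts than B27 medium alone, although three of its components are useful separately. I cannot add up their benefits on paper.

I will therefore begin with serum-free Williams' E plus B27 and try one compound per condition. For size and maturation, my candidate is IWP2 at 0.5 µM. For counts, I have SB431542 at 10 µM or DAPT at 5 µM. Daily treatment will run from the day after plating and continue after inoculation.

A mixture earns its place only by beating both the plain base and its best lone ingredient, with donor and sporozoite batch held constant. I will judge number, area, DNA and MSP1 separately on days five and seven, check host nuclei, and run at least three independent experiments. The case against the cocktail rests largely on one strain, so I will include it and see what it costs us.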